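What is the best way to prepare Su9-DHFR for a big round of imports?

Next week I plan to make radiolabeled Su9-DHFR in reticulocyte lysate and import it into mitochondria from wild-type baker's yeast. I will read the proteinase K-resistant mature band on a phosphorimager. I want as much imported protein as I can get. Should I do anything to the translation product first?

Use it as it is. Prewarm the energized mitochondria, then start each reaction by adding the lysate last, at 1% by volume.

Many protocols precipitate the precursor with ammonium sulfate and redissolve it in 8 M urea to help import. With Su9-DHFR, that lowers import, as it does with Oxa1-DHFR, although it helps the weak Atp5 fusion. Nobody has settled why, so don't assume that either half of the treatment is harmless alone. Denaturation is worthwhile only when a side-by-side test shows more imported protein. Keep your Su9-DHFR in its lysate.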